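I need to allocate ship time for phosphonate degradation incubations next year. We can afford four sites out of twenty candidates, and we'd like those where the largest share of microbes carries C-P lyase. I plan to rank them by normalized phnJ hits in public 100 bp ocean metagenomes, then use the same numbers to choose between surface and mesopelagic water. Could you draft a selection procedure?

Base the selection on phnI, phnJ and phnM together, because a phnJ ranking alone could send the ship somewhere its partner genes wouldn't. The three nearly always share a genome. Even so, short-read DIAMOND searches put phnJ about an order of magnitude above phnI in much of the surface ocean. Your depth choice is exposed too, since in pooled global data phnJ and phnM favour the mesopelagic while phnI favours the surface. It isn't established which gene tracks the real carriers.

1. Search every candidate sample against residue-curated references, requiring 50% identity for phnI, 55% for phnM and 60% for phnJ.
2. Compute a baseline for each sample by averaging hits ÷ gene length over recA, atpD, tufA, gyrB and hsp70.
3. Estimate the carrier fraction from each phn gene as hits ÷ gene length ÷ mean copies per carrier ÷ baseline.
4. Make three rankings. For each site, also compare the size of the estimates, the taxa behind them and the depth each gene prefers. Agreement within about twofold, as occurs in the phosphate-poor Mediterranean, is a useful benchmark.
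5. Where a promising site owes its rank to one lineage in one gene, run about 100 of those reads against a general protein database. Look for the partner genes in that lineage's genomes and in your reference set. Try removing confirmed false hits or filling reference gaps, then recount, but don't build the schedule around this reconciling them.

Don't write off a disputed site because its lowest estimate is small, as that estimate could be the wrong one. List it with all three values and mark its prevalence as undetermined.

Give your four slots first to sites where all three genes are high and consistent. Choose a single depth where they point the same way, and incubate water from both depths where they don't.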